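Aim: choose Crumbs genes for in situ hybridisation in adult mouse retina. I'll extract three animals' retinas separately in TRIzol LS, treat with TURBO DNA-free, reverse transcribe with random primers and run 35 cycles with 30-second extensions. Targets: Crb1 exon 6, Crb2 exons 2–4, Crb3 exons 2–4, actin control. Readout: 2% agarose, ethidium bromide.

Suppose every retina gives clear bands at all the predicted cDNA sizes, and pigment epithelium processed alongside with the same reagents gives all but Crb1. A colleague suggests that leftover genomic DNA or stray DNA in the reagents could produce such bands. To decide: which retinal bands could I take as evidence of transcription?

I picture a piece of retinal genomic DNA going through this preparation. TRIzol releases it, and during phase separation it mostly ends up away from the aqueous RNA. If it is carried across, it meets TURBO DNase, and one cut between the primer sites ends its usefulness as a template. The messenger RNA, protected first by denaturant, survives both steps and is copied.

Suppose some DNA does reach the PCR intact. At Crb2 and Crb3 it still contains the introns between exons 2 and 4, so it would give a longer product or fail during the short extension. Bands at the cDNA sizes indicate spliced RNA. Within Crb1 exon 6, however, genomic DNA and cDNA look identical, and 35 cycles can reveal a small residue.

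The pigment epithelium helps me judge that possibility. It carries the same Crb1 gene, went through the same treatment and supported the other amplifications, yet gave no Crb1 band. Crb1 DNA in the shared reagents should have appeared there, as should genomic DNA from a general DNase failure. Retina may bring more DNA into the extraction, so the comparison is imperfect, but clear bands from surviving DNA in all three retinas and none in epithelium are much less likely than expression. Contamination mimicking Crb2 or Crb3 would require their cDNA or earlier amplicons, which nothing here suggests.

I would take the retinal Crb1, Crb2 and Crb3 bands as evidence of transcription and carry all three into in situ hybridisation. A retinal reaction without reverse transcriptase would cheaply confirm Crb1, and I expect it to be blank.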